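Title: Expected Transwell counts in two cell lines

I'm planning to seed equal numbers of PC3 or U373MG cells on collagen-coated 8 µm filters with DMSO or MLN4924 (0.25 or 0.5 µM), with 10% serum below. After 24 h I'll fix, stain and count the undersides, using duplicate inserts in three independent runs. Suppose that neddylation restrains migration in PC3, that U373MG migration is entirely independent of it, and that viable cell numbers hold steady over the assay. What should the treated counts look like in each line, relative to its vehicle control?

Your count records the cells that cross the filter and remain attached underneath, so it depends on how many are available as well as how readily they move. MLN4924 can arrest or kill cells, which could hide increased migration or mimic inhibition. With equal seeding and steady viable numbers, though, that explanation is removed.

Could the drug change migration through the related ubiquitin- or SUMO-activating enzymes? It would have to inhibit them substantially at 0.25 to 0.5 µM. MLN4924 inhibits the NEDD8-activating enzyme at low nanomolar concentrations biochemically, whereas those relatives need micromolar concentrations, and your doses are in the usual selective range for cells. Reduced turnover of cullin-RING ligase substrates is expected, but that is a consequence of blocking neddylation itself.

The other consideration is a ceiling. If nearly all vehicle-treated PC3 cells crossed within 24 hours, faster migration could add little to the count. That would require the upper surface to be largely emptied, which is unlikely at ordinary seeding densities and easy to see before swabbing.

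On your assumptions, treated PC3 inserts should have more cells underneath than their DMSO controls, giving a ratio above one, while U373MG should stay at about one at both doses. The size of the PC3 increase cannot be predicted from these facts, and 0.5 µM need not exceed 0.25 µM if the lower dose already blocks most neddylation. The flat U373MG response is also what PC3 would show if neddylation did not restrain it.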